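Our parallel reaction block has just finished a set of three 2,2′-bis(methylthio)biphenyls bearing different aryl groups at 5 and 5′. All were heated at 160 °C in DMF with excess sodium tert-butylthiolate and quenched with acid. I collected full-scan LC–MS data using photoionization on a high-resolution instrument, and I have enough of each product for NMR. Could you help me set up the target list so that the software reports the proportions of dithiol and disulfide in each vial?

The peaks in these runs reflect what survives hot thiolate, and that may include only one of the two sulfurs. Such biaryls can close to dibenzothiophenes, so a search restricted to dithiol and disulfide could miss the main product entirely.

For each precursor mass M, enter M − 62.019 for the dibenzothiophene alongside M − 28.031 for the dithiol and M − 30.047 for the disulfide. Allow for radical cations and protonated molecules. Assign the sulfur count of each major peak before calculating proportions, which will also require response calibration.

A one-sulfur ion that coelutes with a two-sulfur ion may be a fragment. Resolve doubtful cases by sulfur analysis of isolated material.

In the NMR spectra, a strongly deshielded proton with a coupling of at most about 2 Hz suggests the dibenzothiophene bay position. That product should also resist borohydride. For proof, compare it with material made from 2,8-dibromodibenzothiophene by borylation and Suzuki coupling.

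Little is known about substrate scope, so check every vial. Where sulfur is lost, try cooler or shorter runs.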